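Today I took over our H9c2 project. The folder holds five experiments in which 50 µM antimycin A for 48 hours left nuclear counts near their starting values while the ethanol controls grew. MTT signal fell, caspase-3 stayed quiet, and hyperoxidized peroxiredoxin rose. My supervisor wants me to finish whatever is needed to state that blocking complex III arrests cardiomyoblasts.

The order records show a single purchase, so those five repeats describe one vial. Antimycin is a mixture made by fermentation, and at this dose one lot can arrest H9c2 cells while others barely slow them. Saturating the target doesn't exclude additional activities, and the peroxiredoxin band can rise either way. Comparing lots therefore comes first.

1. I will assemble three distinct lots from at least two suppliers, log their numbers, and reserve the old material as one of them.
2. Each independent experiment will include every lot and vehicle, with doses up to 50 µM. I will check oxygen consumption early and late. A pilot will set the seeding density, because the new lots may allow nearly normal growth.
3. I will use one serum batch throughout, then confirm in a second, since serum can alter sensitivity.
4. I will count nuclei, measure EdU incorporation, and calculate doublings as log2(final count/initial count), subtracting the vehicle value for each lot separately. Antimycin enlarges these cells, so MTT could conceal modest losses. Annexin V/7-AAD will look for mild death that caspase-3 can miss.
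5. I will compare ATF4, CHOP and HO-1 with all lots on one blot. Unusually strong induction is only a warning, as there is no validated cutoff.

I can credit complex III if the lots all cause arrest at doses that block respiration, preferably with myxothiazol agreeing. If any lot suppresses respiration for the full 48 hours while division continues, inhibition alone is insufficient here. I will show that disagreement without averaging it.

The evidence on such differences is thin. I can't say how often they occur, whether impurities, congener ratios or potency explain them, or whether lower doses avoid them. My dose series will address that last point for our material.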